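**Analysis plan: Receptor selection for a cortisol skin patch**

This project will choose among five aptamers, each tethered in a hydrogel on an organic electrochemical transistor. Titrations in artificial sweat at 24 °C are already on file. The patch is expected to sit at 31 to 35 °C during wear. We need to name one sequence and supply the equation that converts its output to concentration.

Selection will rest on titrations at wear temperatures. Neutral cortisol is detected through aptamer shape change, which temperature can abolish or invert while binding continues, so the existing data will exclude no candidate.

We will titrate all five in artificial sweat at 24, 28, 31, 33 and 35 °C. At each temperature, signed response S versus concentration c will be fitted to S = Smax·c/(K + c), allowing negative Smax. The chosen sequence must respond reproducibly in one direction throughout 31 to 35 °C. Readings will be converted with parameters matching the measured patch temperature.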